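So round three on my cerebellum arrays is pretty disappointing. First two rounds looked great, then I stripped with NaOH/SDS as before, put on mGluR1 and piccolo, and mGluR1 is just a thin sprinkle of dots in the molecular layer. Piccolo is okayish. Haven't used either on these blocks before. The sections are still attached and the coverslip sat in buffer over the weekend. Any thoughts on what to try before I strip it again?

My best bet is that the mGluR1 antibody works poorly in resin, since Purkinje spines should fill the molecular layer with puncta. Stripping damage comes next, and the weekend in buffer is less likely.

Before stripping, reapply mGluR1 at two to four times the concentration, overnight at 4 °C, with fresh secondary. Judge it by how many synapses it labels, since an overdiluted stain can look clean and synaptic while missing most of them. Alongside it, stain an unstripped ribbon from the same block for both targets. If that looks good, move them to round one. If mGluR1 is sparse there too, try another antibody, ideally one proven in postembedding immunogold, or use GluD2 if you just need to mark parallel fiber synapses.

Image piccolo now, as it's probably usable if its puncta repeat across adjacent sections. If you have a spare channel, restain a round one marker to check for general tissue deterioration.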